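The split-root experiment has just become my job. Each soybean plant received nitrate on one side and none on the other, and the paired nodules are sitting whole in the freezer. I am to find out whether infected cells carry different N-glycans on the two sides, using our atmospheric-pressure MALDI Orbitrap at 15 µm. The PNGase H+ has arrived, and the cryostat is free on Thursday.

I will skip the cryostat. Whatever the ion source, unfixed sections may give me no glycans, probably because their glycoproteins escape or remain out of reach. Both sides need 24 hours in 10% formalin, followed by paraffin embedding. Once the paired sections are dewaxed and rehydrated, I will steam them in pH 3 citraconic buffer for 30 minutes and dry them without rinsing, which preserves the enzyme's acidic conditions. Reports from other groups are mixed, so I must see plant glycans in a spare nodule before committing the pairs.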